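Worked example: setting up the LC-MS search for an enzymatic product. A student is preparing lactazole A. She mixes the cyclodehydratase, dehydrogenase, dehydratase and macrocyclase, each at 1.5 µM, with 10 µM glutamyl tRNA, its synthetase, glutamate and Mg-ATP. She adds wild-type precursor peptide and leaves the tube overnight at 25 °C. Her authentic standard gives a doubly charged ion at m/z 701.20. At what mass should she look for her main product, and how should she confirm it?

She should look at the native value, m/z 701.20.

A different prediction would be needed if the enzymes had been added in stages. When azoles are installed first and dehydration finishes without the macrocyclase, a normally spared serine also reacts, and the main product is 18 Da light. When dehydratase and macrocyclase arrive together after the azoles, the main product is 18 Da heavy, probably because the ring closes before a slow serine reacts. In this example, however, the precursor met every enzyme at once. That schedule gives the native compound, so the usual calculation applies.

The neutral product mass equals the modified precursor mass minus the released leader amide minus 18.011 Da. Extract the doubly charged ion with a window of about 0.1 m/z. As in any such run, also extract one water on either side, at 692.20 and 710.21, where no more than traces are expected. The leader amide reports on cyclization, and a window of ±100 m/z around the quadruply charged precursor reveals stalled material. Matching retention time and fragmentation to the standard completes the identification.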